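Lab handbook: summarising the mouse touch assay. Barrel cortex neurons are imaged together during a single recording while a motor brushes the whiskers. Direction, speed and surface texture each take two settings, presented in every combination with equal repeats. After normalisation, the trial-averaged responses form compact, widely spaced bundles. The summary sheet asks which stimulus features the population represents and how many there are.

1. Centre and unit-scale responses and features, mirroring responses so that either sign counts.
2. Obtain spherical k-means partitions across cluster counts, and nearest-signed-feature partitions for every subset, so that groups can be compared with explanations.
3. Score each pairing by adjusted mutual information, which discounts accidental agreement: (shared information − chance expectation) / (greater entropy − chance expectation).
4. Enter the top-scoring features and their number, provided they survive jackknifing. This count runs low when correlated features or day-to-day variation fuse clusters. Our features are uncorrelated and the bundles from one recording stay distinct, so the ordinary reading holds.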